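I would have written off T cells that don't multiply when shown a tumour, and I'd have been wrong. Today's reading explains that some kill it anyway, possibly because division needs stimulation that tumour cells scarcely provide. More generally, a screen that asks more than the job itself asks will reject capable candidates.

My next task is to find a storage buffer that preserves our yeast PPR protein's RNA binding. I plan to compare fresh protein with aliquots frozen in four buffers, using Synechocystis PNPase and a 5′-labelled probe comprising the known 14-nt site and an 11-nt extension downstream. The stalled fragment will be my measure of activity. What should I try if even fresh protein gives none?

I'd be asking more than the job asks, too. Binding is my version of killing, and arresting PNPase is my version of multiplying. The extension gives the enzyme somewhere to engage, and it may then digest through the site, probably stripping off healthy protein. I could waste weeks repurifying good material. Reports on this conflict, so I need my own comparison.

I'd test fresh protein on the original probe and on one ending 0–1 nt past the site, with a 3′ hydroxyl. For the latter I'd score intact RNA against a protein-only lane, accepting partial protection. Survival should track protein dose, and fail with BSA or a nonbinding RNA. If neither probe is protected, I'll use gel shifts. If only the short one is, I'll compare the buffers by its full-length survival.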